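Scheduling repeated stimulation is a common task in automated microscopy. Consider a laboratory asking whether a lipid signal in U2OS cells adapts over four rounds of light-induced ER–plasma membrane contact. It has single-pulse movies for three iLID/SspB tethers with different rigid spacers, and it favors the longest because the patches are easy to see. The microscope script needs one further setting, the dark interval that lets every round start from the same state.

It is natural to take the interval from the photoswitch's relaxation time, or to time the shortest tether on the theory that its concentrated partners make it the slowest to release. Both choices give too little time. Contacts outlast the photoswitch by minutes, and the longest spacer is the slowest case. Its contacts form faster, grow larger, dissolve later and level off higher. Leftover contacts could therefore alter the next response and be mistaken for adaptation.

Set the interval for each construct as follows.

1. Estimate the gap by adding the dimerizer and both spacers, allowing 0.15 nm per helical residue. The trend is supported only for rigid spacers giving about 9 to 23 nm.
2. Select cells with comparable expression and light exposure. Expression affects contact size, and light intensity affects number and rates.
3. Confirm that recovery was imaged at non-activating wavelengths and reached a stable level. Otherwise, record it again.
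4. Apply top-hat filtering and Otsu thresholding to the plasma membrane partner's channel, omitting pre-existing intracellular puncta. Extract area fraction, mean size and density, since raw TIRF intensity also reflects gap width.
5. Fit formation to A(t) = A₀ + ΔA(1 − exp(−k_on·t)), and use ln2/k_on to guide pulse length.
6. Fit recovery to A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained. Calculate the half-time, ln2/k_off, and the residual, R = (P − A₀)/(A_peak − A₀).
7. Predict the fraction carried over after a wait T as R + (1 − R)exp(−k_off·T). For a tolerated fraction f greater than R, wait T = ln[(1 − R)/(f − R)]/k_off.
8. Verify return to baseline before each new pulse.

If R equals or exceeds f, the data support no adequate interval, although they do not show that the contacts are permanent. The favored long tether is the likeliest to fail this test. In that case, use a shorter one and check that the relevant lipid-handling proteins can still enter its contacts.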